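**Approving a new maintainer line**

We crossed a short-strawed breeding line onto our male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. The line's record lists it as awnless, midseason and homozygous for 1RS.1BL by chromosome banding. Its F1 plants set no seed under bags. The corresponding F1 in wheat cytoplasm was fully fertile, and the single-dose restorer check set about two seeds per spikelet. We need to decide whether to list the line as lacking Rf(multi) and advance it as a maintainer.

Empty bagged heads arise in this test when the cytoplasm prevents normal pollen formation and nothing restores it. When the pollen parent has an intact 1BS, that result is provisional, because a functional Rf(multi) can fail in the F1 and work after a backcross. This line, however, is homozygous for 1RS.1BL. Rye chromatin has replaced both arms that would carry the locus, so there is no allele to recover and the ordinary reading stands.

1. Check that the controls behaved normally. They did here, which argues against poor growing conditions or bagging damage.
2. Record the line as lacking Rf(multi). Its chromosomes and its testcross agree.
3. Do not raise a backcross to reassess the allele. Such a test scores progeny with the candidate's 1BS, and this cross can produce none.
4. Advance the line as a maintainer and begin breeding its male-sterile counterpart. It has given the sterile progeny that this role requires.
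5. Bag sample heads in each generation as usual, because seed purity depends on sterility staying complete.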